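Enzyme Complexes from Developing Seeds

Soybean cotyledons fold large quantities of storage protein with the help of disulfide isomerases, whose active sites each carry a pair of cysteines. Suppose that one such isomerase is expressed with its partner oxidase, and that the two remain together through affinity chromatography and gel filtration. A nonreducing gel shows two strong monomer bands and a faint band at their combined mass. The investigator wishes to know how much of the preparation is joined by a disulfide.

The faint band records only those bonds that survived sample preparation. One active-site cysteine makes the link, and the other, called the resolving cysteine, can undo it. If sheltered from the blocking agent N-ethylmaleimide (NEM), this residue may destroy most links upon unfolding, however long the block lasts. Such sheltering is inferred from a narrow range of complexes, so a plant enzyme needs its own test.

1. Establish the molar ratio of the purified partners on a reducing gel.
2. Prepare a separate alanine mutant of each resolving cysteine.
3. Expose all complexes to 20 mM NEM for 10 minutes at room temperature, then heat in nonreducing SDS buffer for 5 minutes at 95°C.
4. Load equal amounts with and without reductant, and compute 1 − (nonreduced monomer intensity ÷ reduced monomer intensity) for the oxidase.

Wild-type linkage far below the associated fraction suggests bond loss. Much greater linkage in a mutant complex of unchanged mobility points to the resolving cysteine. State all three quantities, labeling the wild-type result a lower limit. The mutant result is also inexact, since mutation can preserve otherwise transient bonds.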